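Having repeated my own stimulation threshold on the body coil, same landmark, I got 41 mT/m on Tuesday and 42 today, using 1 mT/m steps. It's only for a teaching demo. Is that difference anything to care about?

No, that's good agreement. The difference is one step, or about 2.4%, which is the smallest change your method can show. A threshold sitting near 41 mT/m could easily land on either value, and small changes in posture or attention commonly move it by that much or more. You don't need to repeat it.

For the demo, call it "about 41 to 42 mT/m" and give the axis and ramp time, since the number only applies to that waveform. Say too whether the amplitude is zero-to-peak or peak-to-peak, as that factor of two often confuses students comparing with textbook values.

A few things will help it go smoothly on the day:

- Keep the same landmark, waveform and arm position, with your hands apart.
- Start around 35 mT/m and go up in your usual steps, so the class sees a few clear negatives first.
- Have the operator show the amplitude to the class but not to you, so you can't anticipate the answer.

If you get 40 or 43 in front of them, use it. It shows nicely that a threshold is the level where you feel something about half the time, and that one person's repeats agree far more closely than different people's thresholds do.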